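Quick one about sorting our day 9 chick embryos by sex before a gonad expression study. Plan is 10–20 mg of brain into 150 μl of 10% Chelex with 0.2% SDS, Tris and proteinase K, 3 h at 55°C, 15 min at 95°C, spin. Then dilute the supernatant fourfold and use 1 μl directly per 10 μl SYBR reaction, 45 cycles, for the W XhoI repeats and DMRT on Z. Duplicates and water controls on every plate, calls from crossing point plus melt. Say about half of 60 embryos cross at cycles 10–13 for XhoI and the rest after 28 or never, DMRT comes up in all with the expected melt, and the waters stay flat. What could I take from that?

The XhoI repeat occurs in thousands of copies on the W chromosome, which only females carry, so female DNA crosses very early. Males give either nothing or a late signal from weak background amplification or trace carry-over. DMRT is present in both sexes and shows that each lysate can amplify.

You aren't quantifying the DNA, so could input differences move an embryo between groups? Your gap is at least 15 cycles, which is roughly 30,000-fold in template at good efficiency. Taking 10 versus 20 mg shifts the crossing point by about one cycle, and even a tenfold difference in yield shifts it by only three or four. That can't bridge the gap, and DMRT coming up everywhere rules out failed extractions among the late samples.

So, with the expected XhoI melt, call the embryos crossing at 10–13 female (ZW) and those crossing after 28 or never male (ZZ). Roughly 30 of each is what you'd expect, and you can go ahead and group the gonads on those calls.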